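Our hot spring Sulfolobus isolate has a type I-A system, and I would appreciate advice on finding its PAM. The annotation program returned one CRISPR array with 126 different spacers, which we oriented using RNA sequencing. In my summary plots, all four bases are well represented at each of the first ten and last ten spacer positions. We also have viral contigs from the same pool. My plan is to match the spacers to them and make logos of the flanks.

Your plan is sound. In arrays with few repeats, a program may assign part of the repeat to all the spacers, leaving them with a common beginning or ending. Yours vary at both ends, so there is nothing to trim.

Search the contigs with any CRISPR arrays masked, and count mismatches across whole spacers. Collapse redundant targets, then build logos from ten bases on each side, using the spacer's strand. Look for a motif immediately 5′ of the targets of several different spacers, and treat it as a candidate pending an interference test.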